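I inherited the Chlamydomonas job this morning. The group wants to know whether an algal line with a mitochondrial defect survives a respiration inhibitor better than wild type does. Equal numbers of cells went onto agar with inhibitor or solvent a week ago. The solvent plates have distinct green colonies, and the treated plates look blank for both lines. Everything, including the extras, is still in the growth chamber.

Before I enter zeros, I need to separate dead cells from slow ones, since both leave agar looking blank. A brief treatment might give colonies, but would only tell me about recovery afterward. I'll count the controls today and give the treated plates longer on the inhibitor. I have no established timing for algae, so I'll watch the extras under the microscope for enlarging green clusters. If those become colonies, I'll count both lines that day, divide each count by its own control, multiply by 100, and record both dates.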